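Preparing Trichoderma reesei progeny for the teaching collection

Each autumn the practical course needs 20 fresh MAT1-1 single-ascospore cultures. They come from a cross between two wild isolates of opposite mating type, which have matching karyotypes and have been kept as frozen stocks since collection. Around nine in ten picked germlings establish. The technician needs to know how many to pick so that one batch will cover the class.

1. Review the parents' history. Mutagenesis or chromosome rearrangements can kill some meiotic products and distort ratios among survivors. These parents are wild and their karyotypes match, so use the ordinary 1:1 expectation, p = 0.5. No pilot is needed.

2. Plan to type 51 cultures. Forty would yield 20 on average, but chance would often leave you short. For about 95% assurance, take the smallest n satisfying np − 1.645√(np(1−p)) ≥ k − 0.5, which is 51 when k = 20.

3. Pick at least 57 germlings. This is 51 divided by 0.9, and it covers routine losses during establishment.

4. Spread about 30 ascospores per water-agar plate and incubate at 30°C for at least 48 hours. Contaminating conidia barely develop on this medium.

5. Take every germling from each plate you use, so that growth speed does not influence the sample.

6. Type the cultures against fertile testers of both mating types, because this confirms each assignment. Record the MAT1-1 fraction and its binomial interval, expecting a value near one half.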